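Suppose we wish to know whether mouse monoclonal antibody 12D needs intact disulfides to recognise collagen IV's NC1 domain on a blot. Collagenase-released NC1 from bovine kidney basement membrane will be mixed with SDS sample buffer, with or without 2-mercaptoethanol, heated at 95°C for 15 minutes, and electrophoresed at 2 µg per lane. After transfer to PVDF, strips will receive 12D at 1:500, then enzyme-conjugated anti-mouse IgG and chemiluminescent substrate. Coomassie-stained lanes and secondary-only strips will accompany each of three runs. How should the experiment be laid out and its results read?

The comparison rests on equal aliquots of one NC1 preparation, treated identically except for mercaptoethanol. If it gave a wrong answer despite good Coomassie lanes and blank secondary-only strips, the cause would have to be something that leaves protein visible in the gel while altering its detection on the membrane.

Heating is one candidate, since 15 minutes at 95°C in SDS could destroy an epitope without removing the protein. Both samples are heated, however, so this would weaken or blank both strips and could not readily mimic selective loss on reduction. NC1 also has six intrachain disulfides per monomer, which generally survive such treatment without reductant and preserve local structure. A clear nonreduced signal would show directly that enough epitope survived.

Mercaptoethanol diffusing into neighbouring lanes could partly reduce the nonreduced sample, but spacing prevents this. Unequal transfer is also invisible in a Coomassie-stained gel. It would have to remove nearly all of a generous 2 µg load from the reduced lane alone, which is unlikely for proteins of this size on PVDF and is easily checked with a reversible membrane stain.

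The experiment can therefore proceed as planned. Reduced and nonreduced sets should run on the same gel, separated by empty lanes, each with markers and lanes for Coomassie, 12D and secondary alone. Strips should be processed together and exposed equally without saturation. Monomers are expected at roughly 25 to 28 kDa and dimers at roughly 45 to 55 kDa, with reduction shifting their mobility and possibly their proportions. Clear nonreduced bands that vanish or fade greatly on reduction mean that 12D needs intact disulfides for recognition on a blot. Comparable binding in both conditions means that it does not. Only if both are blank is the result uninformative, in which case unheated NC1 and a native dot blot are the next tests.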